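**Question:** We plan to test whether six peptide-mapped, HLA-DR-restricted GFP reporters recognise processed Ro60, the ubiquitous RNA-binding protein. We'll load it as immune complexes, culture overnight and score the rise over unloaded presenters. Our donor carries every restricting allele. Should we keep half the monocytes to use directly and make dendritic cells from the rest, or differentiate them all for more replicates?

**Best answer:** HLA mismatch is the usual fear, but your donor covers every allele. I'd think harder about feeding cells something they already make. When a sample has a large enough supply of its own, the untreated control is partly treated, and adding more may change little. A purified binding protein, for instance, can show no stabilisation by its true ligand, probably because it still holds ligand from the host that produced it.

Your dendritic cells may likewise display peptides from their own Ro60. A truly autoreactive TCR could then fire in unloaded wells, give a ratio near one and be discarded. How often this happens is unknown.

So keep the monocytes. They are weaker presenters, and dependence on added protein may remain visible on them. Culture 50,000 reporters with 50,000 of each presenter, and put HLA-blocking antibody or its isotype, at 10 µg/mL, on unloaded as well as loaded cells. If a TCR gives a high unloaded signal that blockade removes, retain it, and judge its response to added Ro60 on the quieter cells.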